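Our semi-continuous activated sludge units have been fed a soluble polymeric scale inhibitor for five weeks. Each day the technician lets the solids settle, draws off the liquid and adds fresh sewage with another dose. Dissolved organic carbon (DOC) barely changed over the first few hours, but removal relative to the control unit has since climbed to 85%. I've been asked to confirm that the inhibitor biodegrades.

Daily feeding doesn't change what DOC can tell me. Fragments formed late could be binding to the retained sludge, however clean those first hours looked, so I can only claim removal. I'll measure oxygen uptake and DOC together in sealed bottles with CO₂ traps for 28 days, using 100–500 mg/L solids at 2.5–4 mg per mg test carbon. Uptake minus the blank, as a percentage of theoretical oxygen demand, will decide it. A value under 60% and far below DOC removal would suggest the carbon is disappearing without being mineralized.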